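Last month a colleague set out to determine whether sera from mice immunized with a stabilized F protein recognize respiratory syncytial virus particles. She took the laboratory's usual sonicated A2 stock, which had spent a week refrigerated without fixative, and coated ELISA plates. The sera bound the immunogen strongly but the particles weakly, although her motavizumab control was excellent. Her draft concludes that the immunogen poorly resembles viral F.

The conclusion is premature, because the particles have probably changed. Unfixed A2 loses nearly all its prefusion F in about three refrigerated days, and sonication may have depleted it beforehand. The engineered immunogen does not decay on that schedule. Motavizumab recognizes either conformation, so her control could not reveal the difference.

She should titrate the stock against stabilized prefusion protein in a sandwich ELISA, with a capture antibody that leaves both detectors free to bind. At matched absorbances in the linear range, standard concentration times sample dilution factor gives one concentration for AM22 and another for motavizumab. The first divided by the second is the relative prefusion level.

She should then repeat the serology on harvest day, using virus scraped and clarified cold without sonication. The ratio should guide timing, starting around 60 hours. For later plates, she must fix fresh material for 12–24 hours at room temperature. About 0.05% formaldehyde is a provisional choice, to be checked against weaker and stronger treatments for a high ratio with total F retained.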